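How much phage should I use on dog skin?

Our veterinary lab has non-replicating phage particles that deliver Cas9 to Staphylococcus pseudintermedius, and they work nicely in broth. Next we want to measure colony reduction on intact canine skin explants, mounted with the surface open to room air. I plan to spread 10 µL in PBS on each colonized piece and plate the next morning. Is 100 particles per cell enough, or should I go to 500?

Best answer: Either dose could fail in PBS, so sort out the vehicle first. A film that thin can evaporate in 15 minutes or so. Getting DNA into the cells is only the start, because they must then express Cas9 and its guide, and they probably cannot do that well once dry. Even broth killing takes hours.

Put the particles in a sterile, water-based gel with no antimicrobial additives, having checked that it leaves both particles and bacteria unharmed. Multiply the count at treatment by your chosen ratio. For 10⁴ bacteria at 500 per cell, you need 5 × 10⁶ particles, or 10 µL at 5 × 10⁸ per mL. Fold that into about 40 µL of gel just before covering the colonized area.

Time how long a spare explant stays wet. If it dries before your broth killing time has elapsed, add gel or cover all groups with non-absorbent film, and recover bacteria from the film too. Compare mean log counts against non-targeting particles in gel, and include gel alone.

This advice extrapolates from limited S. aureus evidence to an untested species and particle type, so run both particles in PBS as well.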